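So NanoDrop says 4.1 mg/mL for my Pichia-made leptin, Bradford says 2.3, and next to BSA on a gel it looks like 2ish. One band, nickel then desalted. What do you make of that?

I'd work with about 2 mg/mL for now. Two methods agree, and the likeliest explanation for the NanoDrop is Pichia pigment, which absorbs at 280 nm, can survive nickel and desalting, and won't show on a gel.

Check the instrument setting first, though. Human leptin has an absorbance of about 0.8 to 0.9 at 1 mg/mL, so the default setting would actually underestimate it. Mouse leptin has no tryptophan and absorbs much less, making contaminants count for more.

Then scan from 240 to 500 nm against fresh desalting buffer:

- A yellow tint or a tail beyond 320 nm that survives spinning suggests pigment, which can cling to protein even through anion exchange. Rebind a little to nickel, wash with 20 column volumes of buffer containing 1% LDAO detergent, then 30 without, and elute. This may not suit leptin, so rescan and check activity.
- A tail that drops after ten minutes at 16,000 g means aggregates. Keep the supernatant and measure again.
- An A260/A280 well above 0.7 suggests nucleotides or medium components, which ion exchange should remove.
- A reading that falls after another desalt points to leftover imidazole or other small molecules.

Bradford and the gel both rely on Coomassie binding relative to BSA, so they can share a bias. If the spectrum is clean, run a BCA as the tiebreaker, or get amino acid analysis if dosing must be exact.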